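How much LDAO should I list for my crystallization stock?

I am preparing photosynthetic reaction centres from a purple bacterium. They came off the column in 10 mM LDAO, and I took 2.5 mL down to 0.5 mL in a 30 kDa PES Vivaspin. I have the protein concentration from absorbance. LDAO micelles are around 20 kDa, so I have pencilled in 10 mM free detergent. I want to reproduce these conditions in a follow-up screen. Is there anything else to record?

Best answer: Change that figure, because you probably have nearer 40 mM. A micelle lighter than the cutoff does not guarantee passage. Retention depends on the particular device and the starting concentration, so record both. Your unit lets very dilute LDAO through, but at 10 mM it holds back much of it.

Use final = initial × [1 + cf × (n − 1)]. Here n is the fold concentration, and cf is an empirical factor running from zero for free passage to one for complete retention. About 0.75 is a reasonable starting value for your conditions, giving 10 × (1 + 0.75 × 4) = 40 mM, or 20 µmol in your tube. Protein-bound LDAO comes on top of that. It is usually under two grams per gram of protein, but can be substantial in a crystallization stock.

The factor is only approximate, and laboratories differ. Put your buffer alone through an identical spin, assay feed, retentate and filtrate, check the balance, and calculate cf = (final − initial) / [(n − 1) × initial]. Measure the actual stock too, as plentiful protein may increase retention.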